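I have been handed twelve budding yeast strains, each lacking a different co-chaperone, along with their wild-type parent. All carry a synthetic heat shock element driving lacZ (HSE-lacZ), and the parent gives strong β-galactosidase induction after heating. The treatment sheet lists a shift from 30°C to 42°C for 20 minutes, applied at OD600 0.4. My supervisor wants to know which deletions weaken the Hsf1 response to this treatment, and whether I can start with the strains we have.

Is one reporter enough? It would not be if I were carrying a heat validation over to other stresses. HSE-lacZ can detect peroxide while barely reporting glucose starvation, and Hsp26-GFP and Btn2-GFP can do the reverse, although heat induces all three strongly. For that sort of job I would build both types, qualify them for each stress, and accept a candidate from either. Requiring them to agree could discard both responses.

My sheet lists only heat, however, and the cells will be in exponential growth. That is the condition in which our reporter already works, so I can use the existing strains.

1. I will grow independent cultures of the parent and each mutant at 30°C to OD600 0.4. Slow growers will get extra time, and nothing will go past 0.8, since heat induction fades in denser cultures.

2. I will split each culture, move half to 42°C for 20 minutes, and handle the other half identically at 30°C.

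3. I will prepare extracts on the same schedule and measure β-galactosidase activity per milligram of protein.

4. I will divide each heated value by its matched mock value and compare each mutant's fold induction with the parent's. I will look at the raw activities too, because a raised baseline can shrink the ratio.

5. I will repeat any apparent defects with fresh cultures. Before attributing the signal to Hsf1, I will check that mutating the HSE removes heat induction in the parent.

Labs have had mixed results on which reporters miss which stresses, so anyone extending this work to another treatment should check that pairing in wild type first. For my job, including the parent in every run will show that the heat readout still works. I will tell my supervisor that HSE-lacZ is sufficient and start the cultures tonight.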